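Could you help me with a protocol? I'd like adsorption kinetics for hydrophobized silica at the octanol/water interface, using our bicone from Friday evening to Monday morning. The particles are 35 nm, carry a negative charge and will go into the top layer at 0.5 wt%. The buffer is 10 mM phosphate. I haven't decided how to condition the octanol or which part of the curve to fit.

Your particles are supplied from above to a layer that your instrument can't distinguish from things lying on it. In that arrangement, whatever lands gets recorded as incorporated. Cell biologists overestimate gene delivery to an epithelial sheet for this reason, when glowing cells sitting on top merge with it in a flattened image.

For you, the extra signal would come from sinking aggregates, probably formed as water dissolves into the octanol. They can keep the modulus rising all weekend even if the interface repels them, and your fitted adsorption rate would describe sedimentation.

Don't presaturate by habit, as it may destabilize the silica from the first minute. Spend one weekend measuring haze and supernatant concentration in dry, partly wet and saturated oil, and dry oil over buffer. Match your cell's material and depth, because plastic tubes can hide settling. If water matters, dry the octanol and fit only the stretch before appreciable deposition. Even then, call it adsorption only with independent support, such as a fall in pendant drop tension against a particle-free blank, with impurities excluded.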